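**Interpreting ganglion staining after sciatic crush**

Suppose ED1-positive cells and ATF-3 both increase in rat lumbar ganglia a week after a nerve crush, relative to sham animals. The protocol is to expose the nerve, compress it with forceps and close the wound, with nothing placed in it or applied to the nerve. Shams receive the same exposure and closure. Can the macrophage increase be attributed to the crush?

Attribute the increase to the crush. This kind of reading goes wrong when the operated animals also carry a delivery material. A buffer-soaked collagen sponge beside the rat spine, for example, adds macrophages beyond those due to surgery, while early ATF-3 looks much the same either way. Your protocol involves no carrier or vehicle, and the shams already account for exposure and closure, leaving the crush as the only difference. Keep the two groups and report the ED1 counts per area as a response to nerve injury.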